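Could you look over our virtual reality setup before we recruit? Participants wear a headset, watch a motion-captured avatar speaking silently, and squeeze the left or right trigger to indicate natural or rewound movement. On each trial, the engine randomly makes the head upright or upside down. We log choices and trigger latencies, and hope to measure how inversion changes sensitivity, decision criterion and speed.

Hold head orientation constant for a whole block and change it during a rest. Start half your participants upright and half inverted, shuffling equal numbers of natural and rewound animations within blocks.

Unpredictable flipping can itself produce criterion and latency differences, apparently because upside down suggests "rewound" and switching takes effort. A real sensitivity difference should persist with blocks.

This is untested in headsets. To check, randomly assign people to mixed or blocked schedules with equal trial counts, and test whether the inversion effect depends on schedule.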